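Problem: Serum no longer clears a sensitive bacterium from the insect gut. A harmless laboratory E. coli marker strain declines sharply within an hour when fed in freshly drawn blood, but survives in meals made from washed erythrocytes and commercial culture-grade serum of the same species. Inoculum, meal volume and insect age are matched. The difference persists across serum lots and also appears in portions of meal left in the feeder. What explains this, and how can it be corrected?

The commercial serum most likely lacks active complement. Culture-grade serum is often heat-inactivated at 56 °C for 30 minutes, and even untreated products can lose activity during processing and storage. Fresh blood kills laboratory E. coli rapidly through complement, and the same difference in the feeder places the cause in the meal itself. Changing lots would not help if all are processed alike.

To correct it, resuspend the washed cells at 40 to 50% hematocrit in fresh serum or serum sold as complement-preserved. To prepare your own, clot blood for 30 to 60 minutes at room temperature, spin cold, and freeze single-use aliquots at -80 °C. Thaw quickly, hold on ice, and warm just before feeding.

Check the product's certificate for heat treatment, then confirm without insects. Add about 100,000 CFU/mL to each of the following and plate at 0 and 60 minutes at 37 °C:

- Fresh whole blood should kill, providing the positive control.
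- Washed cells with fresh serum should also kill.
- Washed cells with the same serum, heated at 56 °C for 30 minutes, should allow survival.
- Washed cells with commercial serum should resemble the heated sample.

Dilute samples immediately into cold PBS with 10 mM EDTA so that killing stops at the intended time.

If fresh serum kills on its own but fails with the washed cells, suspect EDTA or citrate carryover, since complement needs calcium and magnesium. Wash the cells three more times and finish in buffer containing both ions. If only whole blood kills, the leukocytes removed during washing are the likely missing component, and fresh defibrinated or hirudin-treated blood is the best fallback.

Once killing returns, repeat the insect feed and test each new serum lot the same way. Add the bacteria at the last moment and plate a feeder sample at the start and end, because killing before ingestion can otherwise look like clearance in the gut.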